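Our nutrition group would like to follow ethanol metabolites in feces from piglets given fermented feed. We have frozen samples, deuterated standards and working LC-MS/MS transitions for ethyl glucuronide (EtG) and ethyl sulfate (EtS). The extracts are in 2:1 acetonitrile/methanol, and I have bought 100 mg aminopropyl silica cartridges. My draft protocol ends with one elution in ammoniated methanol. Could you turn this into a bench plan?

Replace the methanol in your ammonia eluent with acetonitrile. In meconium, methanolic ammonia frees matrix components together with both metabolites, whereas the acetonitrile version frees EtS and leaves EtG bound for further washing. Piglet feces need their own optimization, so treat the following as a starting point.

Use fresh reagents in 1 mL portions. Condition with methanol and then 1% aqueous formic acid, load, rinse with methanol and dry for 3 minutes under vacuum. Take off EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile. Afterward, flush out contaminants with 1% formic acid in methanol and then plain methanol. Repeat the drying and take off EtG with 3% formic acid in methanol. Skipping the weaker acid would leave contaminants to emerge with EtG.

Blow down the two eluates individually under nitrogen at 50 °C, then redissolve in 100 µL of 0.1% aqueous formic acid.

Start with spiked feces and inject every fraction, including the washes. If the 1% wash contains EtG, use less acid or less volume. Build your calibration curve in blank feces.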